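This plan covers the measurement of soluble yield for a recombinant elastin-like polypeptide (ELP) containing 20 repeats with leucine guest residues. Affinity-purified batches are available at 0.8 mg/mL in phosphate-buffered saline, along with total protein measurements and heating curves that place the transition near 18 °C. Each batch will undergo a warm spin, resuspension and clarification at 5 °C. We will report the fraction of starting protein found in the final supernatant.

Heating curves establish where assembly begins, but disassembly can require much lower temperatures. Short, hydrophobic ELPs may still be particulate at 5 °C, where longer counterparts dissolve. With simple cold mixing, clarification could therefore strip out product and depress the yield.

Two handling rules will apply to every batch. First, exposure above the transition, including bench time, will be limited to what aggregation and prompt centrifugation require, with pellets iced immediately. Second, resuspended material will receive bath sonication on ice before clarification, starting at 30 minutes. Where practical, batches will be cycled below 0.4 mg/mL, using over 2.5 mL of buffer per milligram.

An unspun aliquot will be assessed by dynamic light scattering in a prechilled cuvette at 5 °C. Sizes below about 10 nm will permit clarification. Persistent aggregates will trigger additional cold buffer and sonication. Yield will equal supernatant protein mass divided by starting mass.

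Evidence across laboratories is inconsistent, so the operator should first confirm the benefit by comparing recovery from small sonicated and unsonicated portions.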